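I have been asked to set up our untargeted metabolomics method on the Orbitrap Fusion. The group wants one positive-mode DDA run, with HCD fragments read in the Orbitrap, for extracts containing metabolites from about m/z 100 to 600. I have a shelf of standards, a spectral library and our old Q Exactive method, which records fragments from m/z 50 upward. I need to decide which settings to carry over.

My habit would be to copy the first mass of 50, but on a Fusion that can weaken spectra for precursors above about m/z 250. Fragments beyond roughly five times the first mass are poorly detected, well short of the familiar fifteenfold span. I would lose the heavy ions I need for library matching.

I will start at a fixed 85 instead, which puts the useful limit near 425. If fragments such as m/z 70, 72 and 84 matter, I will add a scan from 50 for precursors below 250. For essential fragments well above 425, I will try their m/z divided by five.

Results differ between labs, so I should check our instrument. I will run light, middle and heavy standards from 50, 70, 85 and 100, with collision energy and ion filling unchanged. Heavy ions whose absolute intensities recover were being lost to the scan range, and I will keep the lowest start that preserves them. Only then will I tune collision energy and compare against references, inspecting heavy compounds separately.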